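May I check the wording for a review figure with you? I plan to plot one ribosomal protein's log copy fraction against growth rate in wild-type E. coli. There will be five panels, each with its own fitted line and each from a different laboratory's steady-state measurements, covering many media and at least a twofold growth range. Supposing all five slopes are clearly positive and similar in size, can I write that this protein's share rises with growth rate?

Yes, you can. Such a statement is risky when it rests on one dataset, or when several point different ways, because E. coli genes often change slope, and even sign, between datasets. In the case you describe, five independent sources are fitted separately and give the same answer. Your conclusion would be the same whichever one you picked, and you don't need to resolve why other genes disagree.

Prepare the figure in the normal way. Use the same growth-rate units and logarithm base throughout, so that readers can compare the panels. Show the individual points, and print each slope with its standard error. In the legend, cite the sources and give their media and growth ranges. There is no need to calculate a combined slope to support a statement about direction.

Keep the sentence about this protein in wild-type cells at steady state, over the rates covered. If the panels come out as you suppose, write plainly that its share rises with growth rate in all five datasets, and use the figure as planned.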